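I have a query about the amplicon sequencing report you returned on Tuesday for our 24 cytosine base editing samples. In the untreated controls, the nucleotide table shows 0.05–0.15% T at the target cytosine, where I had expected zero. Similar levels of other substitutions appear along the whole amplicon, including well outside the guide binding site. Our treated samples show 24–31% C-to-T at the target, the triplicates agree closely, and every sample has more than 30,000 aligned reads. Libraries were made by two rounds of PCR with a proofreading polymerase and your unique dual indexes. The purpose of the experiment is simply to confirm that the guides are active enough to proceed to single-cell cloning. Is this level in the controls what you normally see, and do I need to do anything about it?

Yes, 0.05 to 0.15% is normal background for Illumina amplicon sequencing, and you do not need to do anything about it. PCR and base calling both introduce occasional errors, even with a proofreading polymerase, which is why you see similar substitutions along the whole amplicon. Your 24 to 31% editing is at least 160 times that level, so the guides are active enough to proceed. Simply report the control values alongside the treated ones.

For the cloning:

1. Check the allele table for reads carrying your intended edit without unwanted bystander changes, as this is the best guide to your yield of useful clones.
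2. Screen about 24 clones per guide if one edited allele is enough, or 50 to 100 if you need every allele edited. Allow more if the locus has extra copies or bystander edits are common.
3. Freeze some of each edited pool now, and keep two or three unedited clones from the same plates as matched controls.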